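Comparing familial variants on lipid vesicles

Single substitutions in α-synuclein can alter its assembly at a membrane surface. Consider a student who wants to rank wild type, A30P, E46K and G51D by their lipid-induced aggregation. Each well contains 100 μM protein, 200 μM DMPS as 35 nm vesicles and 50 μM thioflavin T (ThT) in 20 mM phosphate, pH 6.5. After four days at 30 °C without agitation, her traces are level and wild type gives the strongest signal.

The customary analysis ranks the curves once they are level, but in this system a level curve may only be pausing. Wild type settles within about a day, whereas G51D can remain at baseline for roughly 200 h and E46K can climb in three stages, the last centred beyond 300 h. Both can end up 50 or more times brighter than wild type. Even a two-week experiment underestimates them.

The essential measure is therefore to record every variant for at least 400 h. Program 600 h at 20-minute intervals, using foil-sealed nonbinding plates and 0.01% sodium azide. Fix the gain with the wild-type plateau below 1% of full scale, since a late rise that saturates the detector creates another apparent plateau.

Follow structure alongside fluorescence, because fibrils can widen and gain β-sheet at constant ThT signal. Collect an initial circular dichroism spectrum, and reserve wells for spectra and electron microscopy at 200, 400 and 600 h.

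Stopping becomes an option from 400 h, provided every variant has risen and flattened. One unvalidated criterion requires each well's 12 h medians over the last 100 h to span less than 5% of its total rise, with the clock restarting after any new rise. At 600 h, either continue or describe unresolved wells as still rising or not detected.

Report the midpoint and height of each transition, and give rankings at several common times. A logarithmic axis keeps early steps visible in individual traces. Before accepting or rejecting a late rise, test independent preparations and look for fibrils and increased β-sheet signal near 218 nm. Ordering E46K and G51D requires replication, and claims about yield require measuring the remaining soluble protein.

These timings derive from one laboratory and do not establish completion. Different lipids, ratios, temperatures, shaking or seeding call for a fresh long pilot.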